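Burning cooking gas adds little carbon to city air, but its fumes are rich in certain marker compounds. Omit gas from a model that apportions pollution, and the share blamed on garbage fires can climb while the fit barely changes, probably because garbage inherits those markers. A small omitted contributor can enlarge a retained one.

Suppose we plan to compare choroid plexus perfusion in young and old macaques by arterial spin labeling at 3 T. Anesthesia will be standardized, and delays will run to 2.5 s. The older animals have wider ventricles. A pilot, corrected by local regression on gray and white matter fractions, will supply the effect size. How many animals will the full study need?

The calculation rests on a fit with a closed list of sources, and signal from an unlisted source goes to whichever listed one resembles it. Cerebrospinal fluid (CSF), which accumulates labeled water, is the cooking gas here, and the plexus is the garbage fire. In humans, omitting CSF inflates plexus signal by roughly 30% and cortical signal by 10% at routine delays. Macaques probably suffer too, and unequal ventricles could distort the age difference. More animals would not remove that bias.

Settle the regression before the sample size. Fit the pilot with gray matter, white matter and CSF fractions, then without CSF. Including it should lower estimates mainly near ventricles and sulci. Take the effect size and variance from the three-compartment fit. Plan no blood–CSF exchange endpoint from its CSF coefficient, which also absorbs arterial signal.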